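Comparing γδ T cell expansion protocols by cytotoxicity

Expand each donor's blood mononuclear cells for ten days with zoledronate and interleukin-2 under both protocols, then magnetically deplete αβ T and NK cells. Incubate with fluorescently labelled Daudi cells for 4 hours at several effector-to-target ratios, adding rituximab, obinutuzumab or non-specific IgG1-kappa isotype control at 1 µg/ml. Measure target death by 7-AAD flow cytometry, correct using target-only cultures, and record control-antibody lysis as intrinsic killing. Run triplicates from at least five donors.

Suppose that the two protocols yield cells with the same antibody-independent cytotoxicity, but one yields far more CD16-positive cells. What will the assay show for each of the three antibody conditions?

Let's ask what this kind of assay was built around. Classically, we have NK cells and a target that they kill poorly until antibody coats it. We silently rely on the control antibody being inert, on spare room above baseline killing, and on the added death coming from the effectors. Do γδ cells and Daudi give us those properties?

First, could the control IgG1 trigger killing through CD16? It would have to be displayed in clusters on the target. It recognises no Daudi antigen, and soluble monomer at 1 µg/ml engages this low-affinity receptor poorly. Any IgG held by Daudi's own Fc receptors has its Fc occupied, and its arms recognise nothing on the effectors. Short of substantial aggregation, the control should fairly report intrinsic killing.

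Next, Daudi cells are naturally recognised by Vγ9Vδ2 cells, so our baseline will be appreciable. To hide the antibody effect, though, it would have to approach complete lysis at every ratio. That is unlikely in four hours across a titration, although the highest ratios may compress the difference.

Finally, obinutuzumab can kill B cells directly, and rituximab can recruit complement if the serum is active. Both contributions would be shared between protocols, so they wouldn't create or reverse the ranking. Heat-inactivated serum and target-only wells containing each antibody let us separate them from effector killing.

So we expect similar lysis for the two protocols with the isotype control, rising with effector-to-target ratio. With rituximab, the CD16-rich product should kill more, while the CD16-poor product gains little over its baseline. With obinutuzumab, the CD16-rich product should again kill more, probably exceeding its rituximab result because this antibody's glycoengineered Fc binds CD16 more tightly. With NK cells depleted, we can reasonably attribute that advantage to antibody-dependent killing by the γδ cells, seen most clearly at ratios below saturation.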